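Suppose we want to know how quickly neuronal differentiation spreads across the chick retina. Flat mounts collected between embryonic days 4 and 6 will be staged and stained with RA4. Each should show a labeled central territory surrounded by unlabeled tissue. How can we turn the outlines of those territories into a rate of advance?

Begin with what produces the signal. At distance x from the center, the labeled cell density is L(x) = G(x) + O(x), where G represents labeled ganglion cells and O represents other labeled young neurons and precursors. In central chick retina on days 5–6, O includes the other neuronal classes, so taking L as a ganglion cell count is wrong.

Here, however, the question is where neuronal differentiation has begun. Cells in either term show that it has, so the terms need no separation. The optic cup has already formed, and RA4 is suitable for mapping this front.

Trace the outer boundary of labeled cell bodies with one rule for all specimens, and measure the enclosed area A, omitting gaps from relief cuts. A circle of that area has radius r = √(A/π). Average r among embryos of the same Hamburger–Hamilton stage. Between stages reached at times t₁ and t₂, the advance is v = (r₂ − r₁)/(t₂ − t₁), which includes tissue growth. Use the RA4 outlines as planned, and report v alongside the fraction of retina enclosed.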